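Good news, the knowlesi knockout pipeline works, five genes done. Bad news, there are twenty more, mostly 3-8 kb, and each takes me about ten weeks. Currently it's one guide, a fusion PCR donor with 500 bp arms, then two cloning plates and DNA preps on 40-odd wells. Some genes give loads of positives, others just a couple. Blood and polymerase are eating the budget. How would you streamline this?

I'd lengthen the arms to raise the edited fraction, so you can screen far fewer clones, and run staggered batches of four to six genes. The variation probably reflects guide quality, distance from cut to arms, and knockout fitness.

1. Check the knowlesi transposon screens first, and set likely essential genes aside for DiCre.
2. Use 800 to 1,000 bp arms and one good guide near the middle, keeping each arm within 5 kb of the cut. Short arms lose efficiency kilobases from a cut, and longer ones recover much of it. If a gene stays difficult, use two guides, one near each end, or remove just an early 1 to 2 kb with a frameshift, if a residual fragment is acceptable.
3. Allow two to three weeks, then genotype and freeze the bulk culture as soon as it returns. Clone promptly, before wild type overtakes it. If qPCR shows under about 10% edited, retransfect with another guide.
4. Use one plate at about 0.3 parasites per well, in 100 µl at 2% haematocrit. With half the population edited, 8 to 12 clones are plenty.
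5. Replace DNA preps with direct PCR on a little culture or saponin lysate. Multiplex one junction and wild type in 10 µl, saving proofreading enzyme for donors.
6. Expand only two clones, confirming both junctions and loss of the gene.

If this is a first-pass screen, phenotype well-edited pools and clone only the hits. The gain may vary by locus, so pilot the changes on one of your poor genes, keeping its guide, before ordering everything.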